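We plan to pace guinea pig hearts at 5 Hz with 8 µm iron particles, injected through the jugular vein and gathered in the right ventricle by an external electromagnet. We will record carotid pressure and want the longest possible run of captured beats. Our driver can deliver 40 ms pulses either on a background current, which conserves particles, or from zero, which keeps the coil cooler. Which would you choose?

Think about what the background does between beats. Your stimulus comes from a loose mass, and the force that keeps it in place also presses it against its target. Anything that works by striking has to ease away before it can strike again. If it stays pinned, extra force gives only a harder squeeze, which may do little to a target that responds to sudden deformation.

That is probably how iron particles act on the ventricular wall. In rats, a background of a fifth of the peak current retains them but nearly abolishes capture. I would suspect the same in guinea pigs, in which case you would keep your iron, get almost no paced beats, and perhaps decide that the species is unsuitable.

Choose pulses from zero, leave the field off for most of each cycle, and accept some washout. Collect under steady current during injection and for 30–60 seconds afterward. Then try square pulses at twice that current for 40 ms, with 160 ms at a measured zero. Because these are rat settings, check the choice in a pilot by running the background mode first and switching without reinjecting. If synchronized pressure beats appear only after the switch, the particles were there all along and the waveform was at fault.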